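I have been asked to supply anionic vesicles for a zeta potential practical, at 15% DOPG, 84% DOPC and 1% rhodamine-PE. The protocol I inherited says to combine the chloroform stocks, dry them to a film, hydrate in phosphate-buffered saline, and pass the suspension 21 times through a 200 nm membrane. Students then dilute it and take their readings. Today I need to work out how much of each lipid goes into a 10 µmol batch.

Will the ratio I pipette be the ratio they get? I would doubt it if the vesicles were fused in fluorinated-oil droplets and released, because that keeps DOPC and dye only about a third as well as DOPG. These are just hydrated and extruded, and neither step detectably changes the proportions. Compensating would only leave them short of DOPG. I will use the target ratio directly: 8.4 µmol DOPC, 1.5 µmol DOPG and 0.1 µmol rhodamine-PE. After my usual size check, they can go to the class.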